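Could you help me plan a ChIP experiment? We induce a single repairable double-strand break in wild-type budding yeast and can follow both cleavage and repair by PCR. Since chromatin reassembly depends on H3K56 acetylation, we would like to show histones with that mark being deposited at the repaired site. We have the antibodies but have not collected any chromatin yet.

Most people would induce the break and wait for H3K56ac per H3 to climb. Expect that trace to stay nearly level. Sirtuins apparently remove the mark soon after deposition, despite checkpoint activation, so build the experiment around inhibiting them.

Run one culture untreated and another with 25 mM nicotinamide, present before reassembly and throughout collection. Track cutting and repair in each, and collect densely as product emerges, because the rise is short-lived even with the drug. Compare Rad53 phosphorylation to catch any checkpoint effect.

Precipitate H3K56ac and H3 from the same chromatin. At about 0.6 kb from the break and at an uncut locus, compute (H3K56ac IP/input)/(H3 IP/input) relative to the preinduction value. Graph the sites separately to expose global drug effects. A temporary increase confined to the treated break supports deposition followed by deacetylation, while H3 recovery tells you whether assembly occurred.

Support for this pattern is limited to single-strand annealing in one background, so use a pilot to locate your own peak.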